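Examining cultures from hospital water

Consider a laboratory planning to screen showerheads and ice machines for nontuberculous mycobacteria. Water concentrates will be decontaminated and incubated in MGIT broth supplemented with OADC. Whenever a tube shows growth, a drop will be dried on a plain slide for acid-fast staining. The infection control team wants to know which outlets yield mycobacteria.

Expose these smears to UV-C between heat fixation and staining. Heated broth adheres poorly by itself, so counts run low and colonized outlets can be missed. Irradiation leaves many more bacilli visible. It makes the albumin in OADC into a durable film, which most likely keeps cells from rinsing away.

Lay the slides face up without covers. Reasonable initial exposures are 10 minutes at about 3.5 mW/cm² in a crosslinker, or 4 hours or more under a germicidal cabinet lamp. Verify the setting on exposed and paper-covered smears of positive broth, then use it throughout the survey.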